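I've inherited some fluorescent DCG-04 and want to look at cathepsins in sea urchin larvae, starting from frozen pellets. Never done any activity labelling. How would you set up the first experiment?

I would label one lysate at pH 5.5 with 1 µM probe, alongside a sample pretreated with E-64. Bands that E-64 removes are your active cysteine cathepsins. First check which dye you have and that your imager can read it.

1. Dissolve solid probe in dry DMSO at 1 mM and store dark aliquots at -20 °C. Use a 50 µM working stock.
2. Homogenise a 20 to 50 µl pellet on ice in three volumes of 50 mM sodium acetate pH 5.5, 5 mM MgCl2, 0.1% Triton X-100 and fresh 2 mM DTT. Leave out inhibitor cocktails, since E-64 and leupeptin block labelling.
3. Spin at 15,000 g for 10 minutes at 4 °C, measure protein with an assay that tolerates DTT and detergent, and adjust to about 1 mg/ml.
4. Prepare four 30 µl samples: probe alone, E-64 plus probe, preheated lysate plus probe, and no probe. Give the E-64 sample 20 µM inhibitor for 30 minutes first, and match DMSO throughout. Include mouse liver lysate if available, to test the inherited probe.
5. Add probe and incubate for an hour at room temperature in the dark.
6. Boil in reducing sample buffer and run about 20 µg per lane on a 12.5% gel. Run the dye front off, because it carries free probe.
7. Scan the wet gel before Coomassie staining. Use very little prestained ladder, which can outshine your bands.

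Expect bands at roughly 20 to 40 kDa. The lane without probe will reveal any fluorescence from larval pigment.

If liver labels but larvae do not, try more protein, pH 4.5 to 6.5 and a later developmental stage. If neither labels, replace the DTT, check the scanner settings and then suspect the probe.

For heavy background, drop to 0.2 µM. If bands that resist E-64 still hide faint cathepsins, try converting the probe's ethyl ester to the free acid, which can be more selective in lysates. Just before use, mix 1 µl of 1 mM stock, 8 µl water and 1 µl of 100 mM NaOH, and leave for one hour in the dark. This gives 100 µM probe. The benefit may vary, so compare it with untreated probe, each with and without E-64.

When collecting more larvae, remove as much seawater as possible and freeze single-use pellets, since leftover salt distorts lanes and repeated thawing costs activity.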